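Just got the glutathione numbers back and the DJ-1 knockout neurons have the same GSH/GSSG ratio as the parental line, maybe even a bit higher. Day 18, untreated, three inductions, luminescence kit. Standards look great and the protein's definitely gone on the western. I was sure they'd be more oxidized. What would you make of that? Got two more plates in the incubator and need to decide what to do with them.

I'd believe the result. DJ-1 loss often has little effect at rest and shows up under oxidative challenge, so I'd use the remaining plates to test that. A slightly higher ratio means little unless it holds in all three inductions.

There are three explanations worth considering, likeliest first:

- The neurons aren't under enough stress. Day 18 is young, and if you use standard B-27, it supplies vitamin E, catalase, superoxide dismutase and glutathione. Withdrawing these and adding a stressor should help expose a defect.
- They've compensated by making or recycling more glutathione. Look at total glutathione and GSSG separately in your existing data. A larger pool per cell would fit, and qPCR for GCLM and NQO1 would test for NRF2 activation. Check that GSSG is well above background too, since small errors there swing the ratio despite good standards.
- The oxidation is confined to mitochondria, which hold too little of the glutathione to shift a whole-cell measurement. Mitochondrial roGFP would test this in your next induction.

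On plate one, move half the wells of each genotype into antioxidant-free medium for 24 to 48 hours. In both media, give vehicle or roughly 5, 15 and 40 µM menadione for one hour, in triplicate, then repeat the assay. Keep matched wells for cell counts and viability, so that dying cells don't masquerade as a redox phenotype.

Keep feeding plate two until you have that answer. Then take a dose that partly lowered the parental ratio, wash it out, and measure recovery at about 0, 1 and 4 hours, with survival at 24 hours. A steeper fall or slower recovery in the knockout would indicate reduced reserve. Treat both plates as pilots and confirm across fresh inductions.

If the lines still match, try day 35 to 50 or later with a mitochondrial readout. Dopaminergic neurons are the best bet if you aren't already using them, because dopamine oxidation adds a relevant stress.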